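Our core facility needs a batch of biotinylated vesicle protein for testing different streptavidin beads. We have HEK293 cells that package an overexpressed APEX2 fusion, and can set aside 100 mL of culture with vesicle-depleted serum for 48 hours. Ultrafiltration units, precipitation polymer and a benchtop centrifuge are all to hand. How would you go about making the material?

The job involves both modifying something and collecting it from a great deal of liquid, and those operations may not be interchangeable. A modification attempted while the material is still sparse can fail to register. The likeliest explanation is dilution, although other components of the mixture could be soaking up the reactive species.

In your case, labelling the cultures and then collecting vesicles would yield protein with little or no biotin on it. Every bead you tested could look poor, even though the producer cells had labelled well.

APEX2 vesicles should be concentrated and pelleted before they meet the reagents. Harvest the medium and spin it at 300 × g for 10 minutes, then at 2,000 × g for 20 minutes. Ultrafilter your 100 mL to about 10 mL and precipitate with polymer. Cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, then expose it to 1 mM H2O2 for one minute, changing solutions carefully so that it stays put. Stop and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and lyse in RIPA with quenchers. Accept the batch only if its streptavidin smear is clearly stronger than that of a small pellet prepared without peroxide.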